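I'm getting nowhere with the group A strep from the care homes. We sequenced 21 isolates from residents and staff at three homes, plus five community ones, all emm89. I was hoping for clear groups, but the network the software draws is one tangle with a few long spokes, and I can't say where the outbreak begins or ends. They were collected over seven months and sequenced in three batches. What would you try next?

I'd move to a SNP phylogeny with many more background isolates. Most current emm89 belongs to one recently expanded clone, so unrelated isolates can look close, and five community isolates can't show where an outbreak ends. Your network is probably a minimum spanning tree, which shows distances rather than ancestry.

There are three explanations to consider, likeliest first:

1. You have too little resolution or context. Add 50 to 100 recent emm89 genomes, ideally regional ones from your reference laboratory. Map to a complete emm89 reference with Snippy, mask prophages, remove recombination with Gubbins and build a tree with IQ-TREE. Look for supported care home clades that exclude the background. Outbreak isolates are often within about five SNPs, though that is only a guide. An outsider can be closer to some members than they are to each other, so check the clade even when the distance is small.
2. The tangle is one outbreak across all three homes. Nearly identical isolates can be joined in many equally good ways, and at roughly one or two SNPs per genome per year, seven months gives little time for homes to diverge. If they form one tight clade, look for shared agency staff, visiting nurses, podiatrists and resident transfers.
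3. Data quality is distorting the network. Missing calls can pull isolates together, while contamination or errors create long spokes. Resequence anything mixed or below about 30-fold depth, and process all three batches identically.

The quickest first check is to colour the existing network by batch, then by home, with the pairwise distance matrix beside it. Spokes that follow batch or poor coverage suggest artefacts. Community isolates on the spokes with care home isolates packed centrally favour one outbreak, while community isolates inside the tangle suggest poor resolution or spread beyond the homes.

If SNPs still give no boundary, define cases by home, dates and contacts, and use the genomes only to exclude clear outliers. A timeline of onsets, rooms, wound care and staff shifts often shows the link. Keep control measures going in all three homes meanwhile.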